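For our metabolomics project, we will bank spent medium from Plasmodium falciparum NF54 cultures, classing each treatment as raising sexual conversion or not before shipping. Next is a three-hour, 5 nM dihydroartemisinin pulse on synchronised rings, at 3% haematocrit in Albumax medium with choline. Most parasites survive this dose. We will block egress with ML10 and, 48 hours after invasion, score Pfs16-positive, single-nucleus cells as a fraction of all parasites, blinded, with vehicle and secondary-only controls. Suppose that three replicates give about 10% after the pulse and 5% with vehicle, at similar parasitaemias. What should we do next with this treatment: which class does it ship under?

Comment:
A doubling across three blinded replicates deserves attention, so let's ask what could produce it. Selective killing could enrich existing sexual cells, but we would have to lose about half the parasites from the denominator. Most survive and the parasitaemias are similar, so that fits poorly. Unequal multiplication is also unlikely, because ML10 stops either arm from diluting its gametocytes with new rings.

Could damaged cells simply glow more? Our secondary-only controls cover autofluorescence and stray secondary binding, so we can reasonably take the signal as Pfs16. They cannot tell us what a positive cell will become.

That matters because our score leans on developmental timing. By 48 hours, healthy asexual parasites are multinucleate schizonts, leaving young gametocytes conspicuous with their single nucleus. But dihydroartemisinin can delay or arrest rings without killing them. Those survivors may still have one nucleus, and they still count towards parasitaemia. In the treated arm, identification therefore rests almost entirely on Pfs16, and we haven't established that it remains specific in stressed, stalled parasites. If just one parasite in twenty stalled and expressed it without developing sexually, we would get our entire increase. Vehicle cultures would not expose that error, and replication would reproduce it. Real conversion within the same cycle remains possible, but both explanations predict these images. They diverge later, when true gametocytes change shape.

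So we'll freeze the medium as unclassified and hold it back from shipping. We'll repeat the pulse and vehicle arms, take the same 48-hour score, then wash out ML10 and carry both on with heparin to prevent reinvasion. Around days five to seven, allowing for drug delay, we'll count morphologically distinct stage II and III gametocytes per red cell, relative to starting ring parasitaemia. The treatment ships as raising conversion only if the excess persists there. We can't say the doubling is false, but we're confident the risk justifies that wait, since a wrong label would pass off injury metabolites as a conversion signature.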